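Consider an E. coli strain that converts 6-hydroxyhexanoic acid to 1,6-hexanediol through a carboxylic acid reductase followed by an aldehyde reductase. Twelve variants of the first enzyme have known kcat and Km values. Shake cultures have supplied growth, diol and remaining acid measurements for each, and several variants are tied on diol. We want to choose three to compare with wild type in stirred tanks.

Aldehyde forms at E × v, where E is enzyme concentration and v = kcat × S/(Km + S). Let downstream capacity be C.

In flasks, limited substrate supply can hold E × v below C, making different enzymes look alike. Tanks raise flux. Once E × v exceeds C, aldehyde accumulates, harming cells or reverting to acid. Excess speed can therefore leave acid too.

Since C is unknown, sample v widely among variants retaining normal flask growth and titer: take the slowest, the best producer, and one in the largest remaining gap. This argument makes a slow winner possible, and only replicated tanks can confirm it.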